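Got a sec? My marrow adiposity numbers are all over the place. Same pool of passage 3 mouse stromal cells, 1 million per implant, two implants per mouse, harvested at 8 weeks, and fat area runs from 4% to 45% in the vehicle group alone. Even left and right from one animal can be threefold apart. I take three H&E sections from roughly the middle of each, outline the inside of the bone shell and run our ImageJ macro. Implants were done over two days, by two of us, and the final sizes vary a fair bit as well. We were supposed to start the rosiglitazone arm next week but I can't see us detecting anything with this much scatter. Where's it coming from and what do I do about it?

My best bet is uneven implant preparation, amplified by sampling only the middle. Threefold differences within a mouse point to the implant or the measurement, and the variable sizes suggest the ossicles really did develop differently. I'd hold the rosiglitazone arm for a week or two while you check these causes, likeliest first.

1. The implants started out different. Cells settle, lose viability while waiting and leak during placement. Plot fat against ossicle size, operator, day, side and implant order. Next time, prepare individual aliquots from a frequently mixed suspension, fix the carrier volume and holding time, and have one person place them all at the same site.

2. Three central sections miss the patchiness. Recut about six blocks, including your most discordant pairs, at 8 to 10 evenly spaced levels through the remaining tissue. If the pairs converge, sampling is the problem. Sum fat area and marrow area across levels before dividing.

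3. The outline includes things other than marrow. Visible carrier, fibrous tissue and trabeculae inside the shell all dilute the percentage. Exclude them, and report marrow area and fat area separately too.

4. The macro is miscounting. Sinusoids and tears can pass as fat, while broken adipocytes get rejected. Compare it with blinded point counts on ten images spanning your range. If they disagree, adjust the size and circularity filters against a perilipin stain. If your carrier is Matrigel, stain a few high and low scorers even if the counts agree, because leftover gel may persist at eight weeks as clear, round spaces that fool both eye and macro. Count only spaces with a perilipin-positive rim, using a fat pad as the positive control.

Start with the plots and macro overlays, which take an afternoon, then recut. If the scatter survives better measurement, treat it as real and use the SD of the per-mouse means to size the study. With systemic dosing, the mouse is your n, and 10 per group detects a difference of about 1.3 SD at 80% power.

Balance treatments across surgery days, set criteria for failed ossicles beforehand, and collect tibias to confirm the drug worked. If sections remain too noisy, osmium staining with microCT after decalcification gives you fat volume for the whole ossicle.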